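Dear colleague,

An antibacterial screen is meant to find compounds worth pursuing. With plant flavonols, testing only strong solutions can discard the winners, because staphylococci that are held back at middling doses grow at higher ones. The compounds possibly aggregate or precipitate.

Drug films can disappoint in a similar way. Load a slowly disintegrating gel with more nanoparticles of a barely soluble drug, and less drug may come out, probably because it precipitates within the gel. Both responses reverse at high loading, which brings me to your plan.

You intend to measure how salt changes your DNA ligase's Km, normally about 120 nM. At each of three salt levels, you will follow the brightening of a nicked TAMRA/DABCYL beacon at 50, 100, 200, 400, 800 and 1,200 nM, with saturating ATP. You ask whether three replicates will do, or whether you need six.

Half your wells rely on a concentrated material working as it does when dilute. Where molecules hinder one another, the response can sag, and it sags in every replicate. Your upper wells are the counterparts of the strong flavonol and the overloaded film, although their mechanism may differ. Six replicates could simply give you a more precise underestimate of Km.

The beacon can stop reporting faithfully before the enzyme saturates. One such probe lags above about 300 nM, even though ligation appears normal by gel. Spend your wells on triplicates of eight concentrations from 11 to 225 nM. At each salt level, add 300, 600 and 1,200 nM to locate the ceiling, and check any decline by gel before treating it as inhibition. Allow for roughly 30% uncertainty in Km, and if salt pushes it near the ceiling, switch to gel time courses.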